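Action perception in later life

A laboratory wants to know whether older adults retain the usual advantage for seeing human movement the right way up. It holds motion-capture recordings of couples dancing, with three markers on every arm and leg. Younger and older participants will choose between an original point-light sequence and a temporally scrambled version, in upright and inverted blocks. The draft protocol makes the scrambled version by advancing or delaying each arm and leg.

The protocol should instead disturb timing among the joints of each limb. Displacing complete limbs yields similar thresholds in both orientations, so both age groups could appear to lack an upright advantage. The likely reason is that well-formed limbs keep both alternatives looking human, and inversion degrades them together.

For every figure, intact or scrambled, remove the head and retain three randomly selected limbs. With clip duration S, about 1.5 seconds, and scrambling strength k, draw three offsets between −kS/2 and +kS/2. Distribute these over the three joints of one limb, then reuse them, freshly shuffled, in each remaining limb. Plot each joint where it was at time t plus its offset. Show half the trajectories at once, with staggered dot lifetimes near 120 milliseconds.

Estimate the k giving 75 percent correct separately for each orientation, always turning both alternatives together. Inversion should roughly double it. Assigning one offset to each complete limb provides a matched control, with an expected ratio near one.

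Support for these expectations is narrow and may not extend to dancing or older viewers, so pilot both schemes before interpreting age differences.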